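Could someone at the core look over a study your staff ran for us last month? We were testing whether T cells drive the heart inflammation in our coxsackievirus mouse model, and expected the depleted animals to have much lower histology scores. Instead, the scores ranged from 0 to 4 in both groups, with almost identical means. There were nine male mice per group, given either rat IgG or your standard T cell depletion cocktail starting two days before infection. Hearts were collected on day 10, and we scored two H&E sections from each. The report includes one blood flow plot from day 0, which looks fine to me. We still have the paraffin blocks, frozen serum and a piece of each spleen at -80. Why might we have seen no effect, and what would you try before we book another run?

My first suspicion is that the model was too variable to show an effect, with incomplete depletion a close second. Scores of 0 to 4 in the IgG controls suggest uneven infection or patchy lesions missed by two sections. With that spread, nine mice per group would reveal only a very large difference, so this doesn't yet rule out a role for T cells.

One day 0 blood plot also can't show that every mouse stayed depleted in tissue through day 10. Ask us for the clones, doses, injection dates and raw flow files. If the staining and depleting antibodies share an epitope, coated cells can look absent, and without repeat doses T cells may have returned during infection.

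I'd start with CD3 immunohistochemistry on the heart blocks, adding a macrophage marker such as F4/80. Plenty of T cells in the treated hearts would mean depletion failed where it mattered. The frozen spleen won't give reliable flow, but CD3 staining of cryosections or Cd3e qPCR will give you a check on each mouse. At the same time, cut five or six well-spaced levels per heart and have inflamed area measured blind, with necrosis scored separately. Test the serum for neutralizing antibody to see whether the zero-score mice were infected, relying mainly on the controls because depletion can blunt that response. Serum troponin I gives a separate measure of injury, though it may be past its peak.

If T cells were absent and the lesions remain, the result may be real. Direct viral damage and macrophages can account for much of acute myocarditis, and depletion may raise viral load enough to offset any benefit. Viral RNA qPCR on the blocks could help test that. Removing CD4 and CD8 cells together can also hide the effects of losing either one, since they can restrain each other. That happens only in some models, so check yours with anti-CD4 and anti-CD8 alone, alongside the cocktail and IgG, before dismissing T cells.

Before rebooking, I'd pilot the virus dose for consistent disease and size the groups from that spread. Then redose every four or five days, verify depletion at harvest with noncompeting clones, and freeze part of each heart for titers.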